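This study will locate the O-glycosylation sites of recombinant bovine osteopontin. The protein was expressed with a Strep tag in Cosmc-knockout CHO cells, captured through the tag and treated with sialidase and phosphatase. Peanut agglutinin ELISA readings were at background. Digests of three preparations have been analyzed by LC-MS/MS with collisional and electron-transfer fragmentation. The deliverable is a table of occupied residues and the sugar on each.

Cells lacking Cosmc can still make small amounts of core 1, which mass spectrometry may detect when peanut agglutinin does not. The edit removes a chaperone and leaves the synthase gene, C1galt1, intact. A search restricted to Tn (single GalNAc) could therefore make osteopontin look more uniform than it is.

**Search.** The first pass will include both Hex1HexNAc1 (+365.1322 Da) and HexNAc (+203.0794 Da) as variable modifications of serine and threonine. The two may share a peptide, and the modification limit will accommodate every candidate residue.

**Acceptance.** We will examine core 1 matches for the oxonium ion at m/z 366.140 and a precursor shift of 162.0528 Da from the all-Tn peptide. Electron-transfer fragments must place the disaccharide, or the site will be listed as ambiguous.

**Limits.** Evidence for residual core 1 is thin and varies between laboratories. We will check each preparation, including its unassigned spectra, for hexose increments.

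**Follow-up.** Should later work require material without core 1, production will move to a C1galt1 knockout, and the protein will be reanalyzed.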